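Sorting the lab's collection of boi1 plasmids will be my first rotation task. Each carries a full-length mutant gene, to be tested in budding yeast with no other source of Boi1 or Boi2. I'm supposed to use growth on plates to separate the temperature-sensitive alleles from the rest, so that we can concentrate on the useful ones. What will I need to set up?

The risky pile is "the rest," because nobody will look at those plasmids again. My instinct is to use 26°C and 37°C and assume that anything coping with 37°C copes with less. For Boi1 that assumption is false. Certain full-length alleles on centromeric plasmids, in BY4741/2 cells, give growth at 26°C, failure at 35°C, and quite good growth at 37°C. With two plates, I'd file away exactly the sort of mutant I'm meant to find.

So I need four incubators, set to 26, 30, 35 and 37°C, and I mustn't give up the 35°C one if space is tight. I'll grow starters at 26°C, match their densities, and spot the same dilution series on each plate, always with wild type alongside. After two days I'll record growth separately for each temperature, along with the exact construct, since a shortened version can behave differently.

No allele goes into the unaffected pile until I've seen its intermediate plates. If it grows at 26°C and fails anywhere warmer while wild type grows, I'll keep it and write that restrictive temperature on the tube.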